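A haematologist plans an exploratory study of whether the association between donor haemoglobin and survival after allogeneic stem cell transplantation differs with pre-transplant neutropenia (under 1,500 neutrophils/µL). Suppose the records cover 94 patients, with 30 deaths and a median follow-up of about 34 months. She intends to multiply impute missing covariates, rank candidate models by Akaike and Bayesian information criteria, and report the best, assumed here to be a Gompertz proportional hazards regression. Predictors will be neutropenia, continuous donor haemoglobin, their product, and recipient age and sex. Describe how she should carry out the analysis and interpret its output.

Let's start with what the patient goes through. Conditioning and aplasia come first, followed by engraftment, infection, graft-versus-host disease and possible relapse. Nearly everyone becomes neutropenic, so we need the count from a consistent point before conditioning, and we start the survival clock at infusion. Mortality is usually highest in the early months and then declines, which a Gompertz hazard with a negative shape parameter can approximate.

Could that imposed shape manufacture an interaction? All patients share the baseline hazard, so a modest misfit tends to shift the coefficients only slightly. To create a product term, it would have to be severe and coincide with quite different follow-up or timing of deaths across haemoglobin and neutropenia groups. Nothing here suggests that, and we can check it with a Cox model using the same predictors.

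Our tighter limit is 30 deaths for five coefficients. Even with 15 deaths per group, the interaction's standard error is roughly 0.37 on the log scale per standard deviation of haemoglobin, giving an interval of about twofold either way. That limits precision, but it is acceptable for exploration.

So we proceed as planned. We centre haemoglobin and impute compatibly with the interaction, including the death indicator and cumulative hazard. We compare information criteria within each imputed dataset, disclose the candidates, fit the same final model throughout and pool by Rubin's rules. We then check proportional hazards and the fit against Kaplan–Meier curves.

The exponentiated haemoglobin coefficient is the hazard ratio per unit in non-neutropenic patients. Adding the product coefficient before exponentiating gives it for neutropenic patients, and the exponentiated product is the ratio between those two. The neutropenia coefficient applies at mean haemoglobin. We report these with confidence intervals, treating any interaction as a hypothesis for replication and a null result as inconclusive.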